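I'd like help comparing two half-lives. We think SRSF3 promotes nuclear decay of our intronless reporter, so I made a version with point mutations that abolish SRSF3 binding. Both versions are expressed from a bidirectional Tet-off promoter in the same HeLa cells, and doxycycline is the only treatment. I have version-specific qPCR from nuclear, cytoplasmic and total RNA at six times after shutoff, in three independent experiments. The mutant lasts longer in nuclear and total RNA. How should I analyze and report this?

Knocking down SRSF3 in HeLa cells also lowers the exosome adaptor NEXT (RBM7, ZCCHC8 and MTR4), so stabilization after a knockdown can reflect lost decay machinery. You have depleted nothing, and your two RNAs share the same cells and the same machinery. That concern does not arise, and the usual comparison is right.

1. Normalize each measurement to a stable reference RNA and then to time zero.
2. For each version in each experiment, fit ln(fraction remaining) against time and check that the plot is roughly straight. The decay constant k is the negative of the slope, and the half-life is ln(2)/k.
3. Compare log half-lives, paired by experiment, and report the mutant to wild-type ratio with its confidence interval.
4. Use total RNA for overall turnover, and read the two fractions together to locate the difference. RNA also leaves the nucleus by export, which SRSF3 supports.

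If the difference holds and altered export does not account for it, conclude that the SRSF3 binding sites promote nuclear decay of this reporter.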